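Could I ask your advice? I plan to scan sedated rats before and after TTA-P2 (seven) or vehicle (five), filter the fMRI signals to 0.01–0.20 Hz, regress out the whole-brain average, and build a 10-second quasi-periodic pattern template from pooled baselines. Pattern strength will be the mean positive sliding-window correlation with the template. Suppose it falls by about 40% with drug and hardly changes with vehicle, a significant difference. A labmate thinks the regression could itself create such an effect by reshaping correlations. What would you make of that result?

If I imagine this result turning out wrong despite a flat vehicle group, I need a step that treats drugged data differently. Regression is a fair candidate, because it does shift correlations and can introduce negative ones. But the same operation is applied before and after injection in both groups, so it cannot create a group difference from signals that have not changed. The drug would have to alter the whole-brain signal, so that regression removed something different afterwards. The vehicle rats cannot reveal that.

How much could that do? To explain a 40% fall, the pattern would have to remain intact while becoming much more closely tied to the global average, so that far more of it was subtracted. Simply adding a uniform fluctuation would not do this well, since that is what regression removes. And the template is built from regressed data, so it mainly describes regional contrasts and their progression over time, which are the features least affected. I can see regression changing the exact percentage, but producing most of it would take a substantial and rather particular reorganisation of the signals. Weakening of the pattern is a simpler outcome for a blocker of channels that support thalamocortical rhythms.

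I also wonder about the template fitting the baselines better because it was made from them. That could produce a fall after any injection, but the vehicle baselines are in the pool too, and those rats hardly change. This bias must therefore be small.

I would read the result as a real reduction by TTA-P2 in the expression of the baseline quasi-periodic pattern, and report the 40% as specific to this measure and preprocessing. Repeating the analysis without regression and comparing global signal variance would answer your labmate cheaply. I would expect the number to shift and the conclusion to hold.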